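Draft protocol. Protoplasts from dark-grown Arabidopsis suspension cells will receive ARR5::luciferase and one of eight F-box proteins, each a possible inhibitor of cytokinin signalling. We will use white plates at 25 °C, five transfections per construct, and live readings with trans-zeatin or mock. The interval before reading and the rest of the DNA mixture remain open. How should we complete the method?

Comments. This design looks for the loss of a rise, using a product that cells also make unstimulated. Any such assay needs a rise that stands well clear of its background, and waiting may simply let the background grow.

Here, leaving the cells overnight increases basal light and removes most of the visible induction, presumably because luciferase piles up. An early start is not sufficient, though. The cells' own B-type regulators appear limiting, and with reporter alone zeatin may add under ten percent to the integrated light. An active F-box protein could be discarded as doing nothing. Read on the day of transfection, and supply ARR2.

1. Transfect 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg candidate, equalising total DNA.
2. Include ARR2 without candidate, and ARR2 with the known inhibitor ARR22.
3. At hour six, split each sample between two wells, add luciferin to 200 µM and read every five minutes.
4. At hour seven, add 1 µM zeatin or mock, and continue to hour seventeen.
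5. Subtract the mock area from the zeatin area, and compare each candidate with the candidate-free ARR2 control.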